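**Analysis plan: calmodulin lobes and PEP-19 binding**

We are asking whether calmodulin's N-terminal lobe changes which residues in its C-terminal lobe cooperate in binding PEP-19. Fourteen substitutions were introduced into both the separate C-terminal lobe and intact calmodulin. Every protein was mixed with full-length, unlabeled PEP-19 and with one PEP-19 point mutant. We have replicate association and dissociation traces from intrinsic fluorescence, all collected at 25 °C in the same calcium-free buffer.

**Suitability of the ligand.** Comparisons of this kind can mislead when the partner has been trimmed to a short, dye-bearing motif. Couplings that seem to come from an adjacent domain may then fade with a longer ligand that binds about as well. Our partner is the intact protein without a label, so neither missing flanks nor a nearby dye can contribute. We will analyze the existing measurements without adding a ligand series.

**Procedure.**

1. Fit the traces and obtain Kd = koff/kon for each pairing. Where there is more than one phase, pair rates that belong to the same conformation and record the choice.

2. Assemble four constants for every substitution in each construct: Kw for the wild-type pair, Kp for mutant calmodulin, Kl for mutant PEP-19, and Kpl for both mutants.

3. Compute the coupling as RT ln[(Kp × Kl)/(Kw × Kpl)], with RT = 0.592 kcal/mol. Figure legends will explain that a negative value means the two mutations together weaken binding more than their separate effects predict.

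4. Subtract the separate lobe's coupling from that of intact calmodulin at each position. Carry the rate uncertainties through to this difference.

5. Repeat several complete cycles independently, including those with the largest differences. If individual couplings scatter by about 0.1 kcal/mol, treat differences below roughly 0.2–0.3 kcal/mol as unresolved. Raise that threshold if our scatter is greater.

6. Place the reproducible differences on the structure and consider mechanisms for those positions.

**Reporting.** A difference that clears the error will be attributed to the presence of the N-terminal lobe in the calmodulin–PEP-19 complex. We will specify the buffer and the PEP-19 substitution used. If none clears it, we will report no detectable influence at the positions examined.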